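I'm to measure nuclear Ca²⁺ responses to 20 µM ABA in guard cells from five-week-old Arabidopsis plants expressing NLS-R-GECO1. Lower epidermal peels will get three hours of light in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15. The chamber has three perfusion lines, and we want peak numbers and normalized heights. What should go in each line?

The first line will define "unstimulated", so whatever it does to the cells enters every number I report. A standard that nudges the readout the same way as the treatment makes the treatment look smaller. I remember this from RNA interference screens, where a non-targeting control can lower reporter expression, possibly by accidentally silencing a host gene, so that hits which lower it equally seem to do nothing.

My equivalent would be leftover opening buffer. It looks calming, with so little calcium and so much potassium, but 20 µM CaCl₂ does drive fluctuations in these nuclei. I'd get too many peaks, and understate their heights by dividing by a raised baseline.

So the full buffer is for opening only. Line one gets the same recipe without added CaCl₂, for a five-minute baseline. Line two gets ABA in that solution for 45 minutes, since returning calcium would be another stimulus. Line three gets 100 mM CaCl₂ for a final five-minute sensor check. I'll begin with vehicle in line two, which should leave the trace flat.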